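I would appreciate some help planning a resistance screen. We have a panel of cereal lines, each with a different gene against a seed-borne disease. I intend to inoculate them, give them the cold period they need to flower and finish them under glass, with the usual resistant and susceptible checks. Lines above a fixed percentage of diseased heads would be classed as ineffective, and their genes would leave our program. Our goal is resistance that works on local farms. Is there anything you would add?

I would add one season in the field before any gene leaves. With common bunt of wheat, several genes meet the cutoff outside but miss it against identical inoculum after sustained cold and greenhouse growth, conditions that may favor infection and impair those genes. Neither sound checks nor a strong overall correlation exposes this. Your disease and regime need their own comparison, which could come out either way.

Treat the seed from one inoculum batch, then split each line, including the susceptible check, between the glasshouse and randomized, replicated local plots. Keep plant numbers similar and use the same scoring rule and threshold. Once you have confirmed good infection of the check, ask of each line whether it passed in both places, neither or just one.

Genes with consistent verdicts can stay in the indoor routine. For a gene that fails under glass alone, giving the plots the benefit of the doubt seems the sensible opening move. Keep it in combination with other effective genes, and put it back in the field for a second season.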